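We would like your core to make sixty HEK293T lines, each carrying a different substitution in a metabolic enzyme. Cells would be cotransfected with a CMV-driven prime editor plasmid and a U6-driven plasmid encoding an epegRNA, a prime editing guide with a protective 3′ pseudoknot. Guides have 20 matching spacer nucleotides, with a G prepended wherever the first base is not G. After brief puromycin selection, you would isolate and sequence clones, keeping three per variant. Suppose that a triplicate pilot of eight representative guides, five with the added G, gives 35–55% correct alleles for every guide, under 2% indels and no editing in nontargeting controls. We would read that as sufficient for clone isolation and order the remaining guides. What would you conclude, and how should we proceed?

Your pilot measures alleles in a pool, whereas you need edited clones, so I would start with that conversion. HEK293T is known to be roughly triploid. If three copies were edited independently at 35–55%, about 4–17% of clones would be fully edited. Editing tends to cluster in cells that received plenty of both plasmids, which should improve that fraction. Even at the low end, about seventy clones would yield three on average, so the screening is substantial but workable.

The added G helps U6 start transcription, but it also lengthens the spacer and may leave a mismatched end. If that seriously hindered editing here, the five guides carrying it should have lagged, and all reached at least 35%. The pseudoknot could misfold with a particular extension, and reverse transcription could run into the scaffold and create insertions. Eight successes with under 2% indels argue against either being a general problem, although an occasional untested guide may still fail.

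Puromycin enriches for cells with heavy plasmid uptake, and prolonged exposure would favour integration of the editor. Your selection is brief, and three independent clones per variant give reasonable protection against an oddity in any one. The clean nontargeting controls make it unlikely that the apparent edits are sequencing background or existing variants.

Could the substitutions themselves prevent recovery? A damaging change in a metabolic enzyme might slow growth from a single cell, which a short pilot would miss. However, nothing you describe says the enzyme is essential in culture, and the planned clone sequencing would expose any variant that persistently retains a wild-type allele. That possibility gives no reason to hold up the whole panel.

I agree with your reading and am confident that the design will deliver most of the sixty lines, without promising that every guide works first time. Order the remaining fifty-two guides under the same design rules. We can begin isolating clones for the eight pilot variants now, then select, sequence and keep three per variant as you proposed.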